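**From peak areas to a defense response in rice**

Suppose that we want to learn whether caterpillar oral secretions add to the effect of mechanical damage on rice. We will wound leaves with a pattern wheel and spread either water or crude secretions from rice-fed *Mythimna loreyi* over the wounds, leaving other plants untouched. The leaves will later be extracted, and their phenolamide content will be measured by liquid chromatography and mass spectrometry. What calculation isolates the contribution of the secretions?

Begin with how a reading arises. Above background, a signal is the amount of a substance multiplied by the assay's response per unit amount. Comparing signals tells us about amounts only if that response is the same across treatments or is corrected for.

This condition fails when H2O2 from rice leaf strips is measured with luminol. Crude secretions from rice-fed *M. loreyi* lower the light themselves, so a flat trace cannot rule out a burst, and one starts with a dialyzed fraction. Here, however, the signal comes from phenolamide ions. No light is measured, and crude secretions work for metabolite measurements in wounded leaves. The ordinary derivation therefore holds.

1. Harvest all groups at the same time and record each sample's mass, m, because a larger sample yields more compound.
2. Add a known amount, S, of internal standard at extraction. Losses shared by the standard and the phenolamide cancel in their peak area ratio, R = phenolamide area / standard area.
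3. Use calibration mixtures to find the relative response factor, F. For a phenolamide amount n, the ratio is R = F × n / S.
4. Rearrange and divide by mass to obtain the content: C = (R × S) / (F × m).
5. Consider what each group contains. Untouched leaves give the resting content. Wounded leaves given water add the effect of damage, and wounded leaves given secretions add the further effect that we want.
6. Subtract the shared terms: secretion effect = mean C with wounding and secretions − mean C with wounding and water. Calculate this for each phenolamide, with a confidence interval based on independent plants.

Nothing in these steps requires dialysis, which would discard small molecules that might help trigger the response. Spread the crude secretions on the wounds and report the difference from the wounded, water-treated leaves.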